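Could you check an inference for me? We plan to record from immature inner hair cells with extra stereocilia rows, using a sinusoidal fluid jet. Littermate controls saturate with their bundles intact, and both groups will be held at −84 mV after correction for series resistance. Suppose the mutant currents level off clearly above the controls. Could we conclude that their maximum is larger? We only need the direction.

Most people would ask about unequal driving force, but your matched, corrected voltages take care of that.

The subtler issue is treating a plateau as a ceiling when the stimulus may break a structure before engaging all of it. In malformed bundles, modest jets probably understimulate some rows, and stronger ones can pull the rows apart. Either lowers the measured current, sometimes enough to hide a real increase.

To mislead you, though, that error would have to create an excess, and it can only shrink one. Your controls saturate, so their value is a true maximum. The mutant value is a lower bound, and in your scenario it already lies above theirs. Any missed current would widen the gap.

So yes, use the ordinary sinusoid. If the result comes out that way, conclude that the mutant maximum is larger, and report its measured value as a lower bound.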